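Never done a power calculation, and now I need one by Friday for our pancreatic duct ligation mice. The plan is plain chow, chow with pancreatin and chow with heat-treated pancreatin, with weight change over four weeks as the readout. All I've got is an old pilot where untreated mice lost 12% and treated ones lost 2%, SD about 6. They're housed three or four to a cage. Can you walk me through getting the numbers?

I'd plan on about 16 mice per group, in four cages of four, or 48 in total.

Your pilot difference is 10 percentage points with an SD of 6. For 80% power at a two-sided 5% level, mice per group is roughly 16 times SD squared over the difference squared, plus one, giving seven. However, pilots tend to flatter, so I'd design for 8 points. You also have two comparisons, pancreatin against each control, so test each at 2.5%. That changes the 16 to 19 and gives 12 per group.

Cagemates share food and aren't independent, so multiply by 1 + (mice per cage minus 1) × the within-cage correlation. Assuming 0.1, that's 1.3, giving about 16.

Treat that as the minimum, because so few cages leave the analysis short of degrees of freedom, and surgery brings losses. If you can, house them as six cages of three per group, or seven to cover 10 to 15% attrition, making 63 mice. That is the number I'd request.

You can check the unclustered figure in G*Power using a two-sample t test, effect size 1.33, alpha 0.025 and power 0.8. Randomise diets by cage, analyse with cage as a random effect, and check whether a 12% average loss will push some controls past your humane endpoint.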